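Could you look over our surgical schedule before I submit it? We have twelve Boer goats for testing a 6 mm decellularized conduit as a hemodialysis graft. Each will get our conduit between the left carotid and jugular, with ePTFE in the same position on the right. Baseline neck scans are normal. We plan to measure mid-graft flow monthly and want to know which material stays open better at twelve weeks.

Change to one graft per goat before you submit. Your conduit and ePTFE can both provoke jugular stenosis, so this schedule leaves the head without a healthy jugular. Collaterals may not cope, and brain edema could force euthanasia around your first monthly scan.

1. Randomly assign six goats to each material, three left and three right. Leave the other jugular untouched. Call this a feasibility study, and add animals if you need to rank patency.
2. Scan weekly, covering both jugulars as well as the graft. Should both veins narrow, call the veterinarian promptly and check more often, even if the goat looks well. The brain takes priority over patency.
3. List head swelling, dullness, head pressing, ataxia, blindness and seizures as emergencies.
4. Section the venous anastomosis and outflow vein before blaming thrombosis, and examine the brain after early deaths.
5. Report patency for all twelve implants.

Findings vary among groups, and sparing one side is a reasoned but untested precaution. Check that the spared vein stays open in your first animals beyond week four.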